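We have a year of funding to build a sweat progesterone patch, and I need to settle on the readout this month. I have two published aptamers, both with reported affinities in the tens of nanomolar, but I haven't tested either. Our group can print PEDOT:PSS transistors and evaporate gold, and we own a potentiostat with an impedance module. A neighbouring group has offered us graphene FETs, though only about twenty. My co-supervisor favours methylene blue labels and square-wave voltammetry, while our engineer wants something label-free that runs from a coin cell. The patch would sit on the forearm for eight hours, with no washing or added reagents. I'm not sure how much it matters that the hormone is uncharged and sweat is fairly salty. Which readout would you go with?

I'd go with methylene blue and square-wave voltammetry on gold. The label is attached to the aptamer, so needs no added reagents, and a miniature potentiostat can run from a coin cell.

Charge and salt needn't rule out transistors. Sweat screens fields beyond a nanometre or two, but a neutral hormone can still signal by refolding the aptamer, apparently changing the layer's capacitance. Label-free signals do drift with salt and fouling, though.

Your bigger risk is sensitivity, since sweat progesterone is probably subnanomolar, far below those affinities. I'd spend the first month as follows:

- Measure pooled forearm sweat by LC-MS to set your target.
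- Try both aptamers and a scrambled control, depositing at 200 to 500 nM and backfilling overnight with 10 mM mercaptohexanol.
- Titrate from 10 pM to 1 µM in artificial sweat at 32 °C, using 25 mV amplitude and 10 to 300 Hz. Use glass and constant solvent content, as progesterone sticks to plastics.
- Repeat at 21, 25 and 35 °C before choosing an aptamer. Temperature can change how it refolds, which may silence or reverse the signal, so favour one that stays strong and keeps its sign across skin temperatures.
- Check cortisol cross-reactivity, pH 4.5 to 7 and eight-hour drift.

If they bind but barely signal, try truncation or a displaceable complementary strand. If sensitivity falls far short, use an accumulating, single-use competitive format. PEDOT:PSS could amplify small currents later, while graphene suits a side experiment with so few devices.

Plan sweat collection early too, because a resting forearm will probably need iontophoretic stimulation.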